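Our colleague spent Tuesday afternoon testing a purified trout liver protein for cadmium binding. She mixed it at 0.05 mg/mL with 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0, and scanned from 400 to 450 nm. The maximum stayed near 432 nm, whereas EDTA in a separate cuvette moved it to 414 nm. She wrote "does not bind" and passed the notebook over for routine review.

Most people would try more protein next, but that is likely to hide binding further. Protein can capture cadmium-free TPPS and red-shift it until it resembles the metal complex, an effect her separate EDTA cuvette could never show. The entry should read "inconclusive". She should repeat the same mixture with 0.1% SDS, added after the complex forms and before the protein, to suppress that capture. A cuvette containing protein plus EDTA must then peak at 414 nm. Since detergent can disable some binders, a negative that matters still needs checking without dye or SDS.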